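A behavioural scientist would naturally assume that a trained mouse uses one strategy throughout a session. In fact it drifts between attending and mechanically picking one side. Pooling these periods can make an animal that switches after errors appear to repeat them.

A microscopist counting holes that cells digest in gelatin also has two sources in one number. Some holes lie under cells, while others lie far off, probably made by enzymes shed in vesicles. A large change in the distant holes looks modest in the total. In both fields, combining unlike parts obscures what one part does.

Exercise.

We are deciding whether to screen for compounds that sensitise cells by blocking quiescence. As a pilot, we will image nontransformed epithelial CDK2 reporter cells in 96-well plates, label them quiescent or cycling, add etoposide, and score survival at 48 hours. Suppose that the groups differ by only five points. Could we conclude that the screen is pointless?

Solution. One label is being asked to describe two days of behaviour, as one strategy was for the mouse's session. Stress drives many of these cycling cells into quiescence, where they fare better. Their survival is added to that of cells still cycling, like the two kinds of hole, and the gap closes. We might cancel the screen precisely because so many cells use the refuge we hoped to block.

The starting labels show only that the initial state predicts little. Continue recording CDK2 activity through the 48 hours, and draw survival curves for already quiescent, converting and persistently cycling lineages. Repeat the comparison among cells alive after most conversions, so that early deaths do not inflate protection. Before deciding, test p21 knockouts, which lack spontaneous quiescence, against wild type. Extra deaths under etoposide, beyond those under vehicle, would support the screen, although p21 has other functions.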